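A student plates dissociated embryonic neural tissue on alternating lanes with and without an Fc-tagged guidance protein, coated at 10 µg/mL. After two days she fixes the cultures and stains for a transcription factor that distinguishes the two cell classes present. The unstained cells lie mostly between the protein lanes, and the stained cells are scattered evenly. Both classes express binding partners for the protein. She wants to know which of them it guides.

**1. Can she conclude that only the unstained class responds?**

She cannot. Their avoidance shows that the coating is active and sufficient to repel that class. Halting a cell can require more protein, so the stained cells might detect the cue and still keep moving. She should test at least five times the usual concentration before calling them unresponsive.

**2. How should she run and score the next experiment?**

She should coat at 10 and 50 µg/mL side by side. For EphB1-Fc, these doses are preclustered with 30 and 80 µg/mL fluorescent anti-human IgG, respectively, which gives her a starting recipe. Each dose needs an Fc-only control with the same molarity and antibody concentration.

She coats the stripes for 30 minutes at 37°C, overlays laminin and poly-L-lysine, plates about 750 cells/mm², and fixes two days later. She then counts somata for each class separately, since opposite responses can cancel in a pooled count. Dividing by lane area gives the densities for this formula:

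Preference = D_on/(D_on + D_off)

Values below 0.5 indicate avoidance, and values above it indicate accumulation. She should adopt a dose that resolves both responses with controls near 0.5. The fivefold step rests on limited evidence, and the threshold may shift with protein lot and surface.

**3. What should follow each possible outcome?**

If the stained cells stay evenly distributed, she should compare a downstream signal in cells on and off the lanes, such as Src phosphorylated at tyrosine 418 if it suits her pathway. A difference suggests detection and supports trying more protein.

If they gather on the lanes, she must distinguish arrest from attraction or adhesion. Time-lapse imaging, or explant outgrowth scored by cell type, will show whether motility falls. Manipulating the pathway offers a further check, although a drug-induced change in lane preference does not establish arrest by itself.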